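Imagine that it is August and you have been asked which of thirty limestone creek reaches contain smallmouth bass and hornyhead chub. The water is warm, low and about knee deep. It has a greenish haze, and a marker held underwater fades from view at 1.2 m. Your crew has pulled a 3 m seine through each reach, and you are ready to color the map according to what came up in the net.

That map would probably show occupied reaches as empty. For these open-water fishes, expect snorkeling often to give two to three times as many detections as a small seine. Does the haze argue for netting? It does not, because seines also detect less as clarity falls, and snorkeling can stay ahead even near 1 m. Added depth, up to about 0.4 m, helps only the snorkeler. So when you can see beyond a meter, put on a mask, move upstream at about 2 m per minute, and survey every reach at least twice.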